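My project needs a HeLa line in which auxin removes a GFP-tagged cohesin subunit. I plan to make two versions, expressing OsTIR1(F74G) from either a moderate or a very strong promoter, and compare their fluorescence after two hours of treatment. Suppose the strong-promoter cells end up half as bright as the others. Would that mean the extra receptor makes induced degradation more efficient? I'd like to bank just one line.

Calling the dimmer line more efficient could credit auxin with protein that was lost before you added it. A line that starts half as bright and ends half as bright has undergone exactly the same fractional drop.

For abundant targets in budding yeast, raising this receptor from moderate to very strong expression gives no better depletion, because it is already non-limiting. It can also increase basal degradation. Whether your HeLa cells behave that way needs checking.

Include the tagged parent without receptor, and measure all three lines at 0, 30, 60 and 120 minutes. Subtract untagged-cell background and divide by the corrected parent signal. For each line, basal loss is 1 − start, and the induced drop is 1 − end/start.

A lower endpoint suggests that receptor was limiting only if the induced drop is also larger. Otherwise, the advantage comes from having less cohesin in your untreated cells.

Bank the strong-promoter line if it leaves less protein at two hours and its basal loss is acceptable. If it fails either test, bank the moderate line.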